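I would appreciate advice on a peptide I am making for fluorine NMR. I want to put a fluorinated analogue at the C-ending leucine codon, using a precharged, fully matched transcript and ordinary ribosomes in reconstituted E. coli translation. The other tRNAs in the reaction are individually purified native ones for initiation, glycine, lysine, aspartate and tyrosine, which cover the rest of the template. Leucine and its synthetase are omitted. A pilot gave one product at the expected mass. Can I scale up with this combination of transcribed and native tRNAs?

The usual approach is to transcribe only the tRNA you need and keep the rest native, and its flaw appears when those native tRNAs include isoacceptors for the same codon box. They can invade the weaker transcript's codon through a third-position mismatch, sometimes even on hyperaccurate ribosomes. Dividing a box therefore calls for starting with transcripts for all its competitors.

Your reaction contains no native leucine tRNA. The native species you list serve other boxes, so the transcript has no isoacceptor to compete with, and the usual approach is right. You can take the pilot's single product at face value.

Keep your native tRNAs and ordinary ribosomes, and increase the volume while holding the concentrations, temperature and incubation time constant. Use freshly charged transcript, because it will not be recharged during the reaction and its supply limits how much peptide you can make. Estimate the volume you need from the pilot's yield. Then purify the peptide and confirm its mass as you normally would before recording the NMR spectrum.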